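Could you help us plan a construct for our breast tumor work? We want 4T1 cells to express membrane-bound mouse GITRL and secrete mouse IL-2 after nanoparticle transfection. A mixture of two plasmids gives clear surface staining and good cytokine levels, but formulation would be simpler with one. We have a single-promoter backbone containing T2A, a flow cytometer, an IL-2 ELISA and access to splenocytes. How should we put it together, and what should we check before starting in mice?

The usual design puts IL-2 first so that the T2A remnant, about twenty residues, stays off GITRL's receptor-binding C-terminus. Its flaw is that a type II ligand translated after a secreted protein can all but fail to appear on the cell. Cytokine output may give no warning. Make GITRL the first gene unless your own measurements say otherwise.

1. Start the reading frame with full-length GITRL immediately after the Kozak sequence, and take off its stop codon. Its signal anchor handles membrane targeting, so preserve that and do not add a signal peptide.
2. Join it to T2A, and accept that the remnant will sit outside the cell.
3. Close the frame with IL-2, including its own signal peptide and the only stop codon.
4. Clone the reverse order as well. The case for leading with the ligand rests on 4-1BBL and IL-12, with one linker in one cell line, and the mechanism is unresolved. Your pair needs its own check.
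5. Deliver each construct and your existing mixture to replicate wells, holding total DNA mass constant.
6. Harvest at roughly 48 hours. Count GITRL-positive cells by flow cytometry without permeabilizing them, since protein trapped inside is of no use to you. Assay the medium for IL-2, and drop any order in which either product is lost. This is the deciding step, and the ELISA cannot replace the staining.
7. Co-culture the transfected cells with splenocytes and measure activation. If it is poor, look for uncleaved fusion protein on an immunoblot.

Good expression does not promise full potency, and the remnant could cost some activity. However, co-culture may not predict what happens in a tumor. If both proteins are well expressed, a weaker response in the dish is not sufficient reason to drop the construct. Include the two-plasmid mixture as a comparator when you move into mice.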